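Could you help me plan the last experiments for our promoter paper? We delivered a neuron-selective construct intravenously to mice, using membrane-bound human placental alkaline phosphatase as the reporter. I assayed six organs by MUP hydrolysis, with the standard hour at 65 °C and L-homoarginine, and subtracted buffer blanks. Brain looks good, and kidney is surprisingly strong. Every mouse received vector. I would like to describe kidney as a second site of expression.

Test that claim first, because native phosphatase activity in mouse kidney can survive both treatments, and buffer blanks miss it.

Assay kidneys from several matched, vehicle-injected mice beside your treated kidneys. Calculate the difference in mean activity per milligram of protein, with a confidence interval. Stain both groups alongside a known positive tissue, or measure reporter mRNA.

Claim a second site only if treated kidneys exceed vehicle and the independent readout agrees. Similarly high values with negative staining indicate background, so exclude kidney and explain why. Until then, call renal expression unresolved.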